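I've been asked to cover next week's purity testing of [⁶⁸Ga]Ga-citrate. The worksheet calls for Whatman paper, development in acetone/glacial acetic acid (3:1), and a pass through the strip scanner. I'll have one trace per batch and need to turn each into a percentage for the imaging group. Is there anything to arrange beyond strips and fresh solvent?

Paper makes me pause, because free gallium can split on it and partly travel with the citrate, inflating purity. That happens in aqueous acetate/acetic acid, though. Labs get differing results there, so I would compare separate eluate and product strips and move to iTLC-SG in acetate if they overlapped.

My solvent is acetone/glacial acetic acid at 3:1, which does separate free gallium from product on paper. I have no reason to change it. I'll follow the worksheet with its usual controls and report 100 × product counts / total strip counts.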